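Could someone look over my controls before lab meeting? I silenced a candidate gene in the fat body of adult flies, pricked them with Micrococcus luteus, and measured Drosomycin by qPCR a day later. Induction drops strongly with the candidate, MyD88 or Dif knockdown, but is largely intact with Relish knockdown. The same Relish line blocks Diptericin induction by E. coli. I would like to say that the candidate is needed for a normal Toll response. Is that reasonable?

Yes, that is a reasonable reading. Relish becomes a misleading negative control when a Drosomycin reporter is induced by Spätzle in S2 cells. There, induction can require both Relish and Dorsal without needing upstream Imd components, so people should compare MyD88 with Imd or Kenny knockdown. Findings on that vary between labs, and you would want to check your own stock if you moved into culture.

Your measurements come from adult flies, where Dif is the main Toll effector, and the cell culture result should not be extended to them. Your controls behave as the standard scheme predicts. MyD88 and Dif are required, Relish is largely dispensable, and the Diptericin result shows that the Relish knockdown works.

Go ahead with the usual analysis. Normalise Drosomycin to your reference transcript, express each genotype relative to challenged driver controls, and show unchallenged flies alongside. Include further Toll targets, since a knockdown can affect individual genes differently. You can keep Relish as your specificity control.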